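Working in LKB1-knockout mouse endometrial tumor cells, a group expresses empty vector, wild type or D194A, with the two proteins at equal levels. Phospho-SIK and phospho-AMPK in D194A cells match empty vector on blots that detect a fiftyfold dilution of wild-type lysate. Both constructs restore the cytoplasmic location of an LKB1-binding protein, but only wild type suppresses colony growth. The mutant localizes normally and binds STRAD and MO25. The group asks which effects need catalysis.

**1. When can rescue by a kinase-dead mutant mislead, and does that apply here?**

It misleads when the mutant still works a little. LKB1 K78I reportedly retains some 10% of normal activity and can restore transcription and anti-PD-1 sensitivity while appearing null for tumor growth. This group used the inactive allele D194A, and substrate phosphorylation stayed at background in an assay sensitive to 2% of normal signal. The concern does not apply.

**2. What does relocation of the binding protein show?**

It supports a kinase-independent function, just as the usual reading suggests. The group can quantify the rescue from the cytoplasmic share of the protein, using (D194A − vector)/(wild type − vector). A value near one means essentially full rescue, and no further allele is needed to report it.

**3. What does the colony result show?**

Growth suppression appears to require kinase activity. The mutant is present in the right amount, reaches the right place and binds its partners, so structural damage is an unlikely reason for its failure.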